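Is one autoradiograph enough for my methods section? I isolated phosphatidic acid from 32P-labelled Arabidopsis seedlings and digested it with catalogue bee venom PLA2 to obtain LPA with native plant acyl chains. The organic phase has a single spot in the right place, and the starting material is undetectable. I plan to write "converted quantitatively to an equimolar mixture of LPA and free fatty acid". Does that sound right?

That sentence needs two more measurements. Commercial bee venom PLA2 can also generate monoglyceride, apparently by dephosphorylating the new LPA. The monoglyceride has no label and the freed 32P leaves in the aqueous phase, so you get a single spot either way. The evidence is qualitative and the phosphatase is only inferred, which makes testing your own lot worthwhile.

For "quantitatively", count the input and both phases of a digest and an enzyme-free control. Pull any aqueous LPA into butanol so that you do not mistake it for phosphate. Then calculate f = (digest phosphate counts − control phosphate counts) / input counts. Your yield is at most 1 − f.

For the composition, develop another plate in hexane/diethyl ether/acetic acid, 60:40:1, because neutral lipids bunch at the front in phospholipid solvents. Include monoglyceride, diglyceride and fatty acid standards, and spray with primuline.

If phosphate release and monoglyceride are both negligible, "LPA plus fatty acid" is fair. Otherwise, purify the LPA by preparative TLC and report the measured recovery.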